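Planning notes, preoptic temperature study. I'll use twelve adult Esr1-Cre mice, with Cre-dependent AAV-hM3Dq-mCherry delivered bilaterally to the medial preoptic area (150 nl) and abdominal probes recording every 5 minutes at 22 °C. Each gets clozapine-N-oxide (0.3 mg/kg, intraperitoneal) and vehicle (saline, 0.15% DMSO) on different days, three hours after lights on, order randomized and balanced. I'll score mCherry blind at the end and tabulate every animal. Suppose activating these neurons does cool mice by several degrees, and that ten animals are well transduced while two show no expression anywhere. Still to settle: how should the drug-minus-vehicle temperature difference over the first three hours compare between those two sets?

The two mice without expression receive the same drug, surgery and handling as the other ten, so their response depends on what clozapine-N-oxide does without hM3Dq. Some of it is converted to clozapine, which acts on native receptors and can itself lower body temperature. If that effect were large, both sets would cool and the contrast would mislead.

To matter, however, it would have to approach a degree or more, sustained over hours. Appreciable clozapine hypothermia generally requires doses on the order of milligrams per kilogram. Only a small fraction of this 0.3 mg/kg dose is converted, giving an exposure that can help activate the very sensitive designer receptor but should barely affect temperature otherwise.

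Injection stress could also blur the comparison, since handling can warm a resting mouse by roughly a degree for tens of minutes. It occurs on both days, though, and largely cancels in the subtraction, with timing matched and order balanced. Any remainder is small beside several degrees of cooling, which a 22 °C room readily permits.

The ten transduced mice should therefore show a clearly negative drug-minus-vehicle difference, developing within tens of minutes and reaching several degrees, with a three-hour mean somewhat smaller than the peak drop. The two without expression should sit near zero, within roughly half a degree either way. Two animals cannot exclude a subtle drug effect, but their failure to cool would support attributing the large response to hM3Dq activation.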